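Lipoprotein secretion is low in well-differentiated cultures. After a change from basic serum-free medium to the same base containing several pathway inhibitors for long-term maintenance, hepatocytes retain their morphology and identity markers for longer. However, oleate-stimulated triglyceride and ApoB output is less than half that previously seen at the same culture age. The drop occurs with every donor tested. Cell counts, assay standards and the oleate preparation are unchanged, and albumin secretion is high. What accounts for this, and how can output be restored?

Most likely, one or more of the maintenance compounds is altering lipoprotein metabolism. High albumin shows that general secretion is intact, but VLDL also requires ApoB to be loaded with lipid, and this is regulated separately from hepatocyte identity. I'd consider these mechanisms, in order:

1. An additive is restricting VLDL assembly. If the cocktail includes forskolin, suspect it first, because cAMP favors fatty acid oxidation and suppresses VLDL output. Other inhibitors may lower lipogenesis or MTP activity. Reduce the responsible compound or withdraw it before the assay.
2. Secreted particles are being recaptured. Better maintained cells may have more LDL receptor, and gamma-secretase inhibitors such as DAPT can stabilize it. Shorten the collection and test whether heparin or a receptor-blocking antibody restores ApoB recovery.
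3. The cells have stayed more sensitive to insulin, which promotes ApoB degradation. If your base contains ITS, lower insulin to 1 nM or less overnight and omit it during collection.

One plate should identify the culprit. Maintain cells in the full cocktail, then omit each compound individually, or all together, for the final 48 hours. Include full cocktail, low insulin and original medium controls at the same age. Challenge with 0.4 mM oleate on BSA, collect at 4 and 24 hours, and measure ApoB, secreted and cellular triglyceride, and beta-hydroxybutyrate. Normalize to DNA, since dividing by albumin would exaggerate the deficit.

Triglyceride accumulating in cells suggests impaired export, while higher ketones with little stored lipid suggest oxidation. An ApoB deficit that widens with time favors reuptake.

For routine use, keep the cocktail for maintenance and adopt the shortest withdrawal that restores output, checking that albumin and HNF4A hold. If even 72 hours without it fails, use lower doses from plating, or add the compounds singly to your original medium and choose by ApoB and triglyceride output. Compounds that help alone may not help together, so keep a mixture only if it beats both the base medium and its best single ingredient in the same donor. You can also run these experiments in early sandwich cultures in your original medium.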